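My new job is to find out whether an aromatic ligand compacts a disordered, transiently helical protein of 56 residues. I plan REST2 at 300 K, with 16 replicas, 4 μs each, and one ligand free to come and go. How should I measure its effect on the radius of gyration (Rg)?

The unbound frames offer a free baseline, but the treatment itself would be choosing my controls. If it favours one kind of member, the leftovers may be unrepresentative when sampling is limited. Here the ligand probably captures compact chains and leaves extended ones, so I could report shrinkage that never occurs.

For such a protein, unbound frames can be about 1 Å larger than a true ligand-free ensemble despite looking converged, enough to explain the whole apparent compaction. I will therefore run the protein alone (apo), matching force field, box, ladder and length. In the unscaled replica, I will call heavy-atom contacts within 6 Å bound, and report Rg(bound) − Rg(apo), with blocking errors added in quadrature. I will also map Rg against helicity for both ensembles, since compact helical states can gain population while the mean stays put.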